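A drug sensitivity assay is meant to reveal how hard a compound hits its target organism. Fosmidomycin stops malaria parasites from making essential lipids, but looks weaker when their medium contains human plasma. The parasites scavenge a replacement, probably geranylgeraniol, which enters their metabolism beyond the blockage.

Binding assays can mislead too. A piece of the protein Alix attaches to the viral protein Gag at two sites, and the pair can still be fished out together after one attachment fails. The mechanisms differ, but in each case a backup conceals the damage.

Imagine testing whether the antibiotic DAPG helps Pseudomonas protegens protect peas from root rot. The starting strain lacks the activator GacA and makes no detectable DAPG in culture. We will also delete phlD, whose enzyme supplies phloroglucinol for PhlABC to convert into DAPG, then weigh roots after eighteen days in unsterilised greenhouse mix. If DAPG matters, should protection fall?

It need not, because we are cutting one supply line and measuring something that another could sustain. Phloroglucinol from the pot would enter beyond the blockage, like the plasma lipid, and healthy roots would conceal the change, like the positive binding test. This bacterium happens to retain its finishing activity without GacA. Protection can persist, probably through outside precursor, and be credited to some other compound.

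Unchanged protection without phlD therefore leaves DAPG's role unresolved. Delete phlA in the same gacA background and compare all three strains in the mix. Also grow them on agar with and without 50 µg/mL phloroglucinol, alongside solvent and phloroglucinol-only controls, and measure DAPG by chromatography. If outside precursor sustains protection, only the phlA deletion should weaken it, and only that strain should fail to make DAPG when fed.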